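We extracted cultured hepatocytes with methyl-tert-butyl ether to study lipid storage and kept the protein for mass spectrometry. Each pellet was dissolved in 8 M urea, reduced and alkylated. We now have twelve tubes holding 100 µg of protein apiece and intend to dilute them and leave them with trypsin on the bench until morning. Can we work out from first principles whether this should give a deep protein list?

The pellets were dissolved in urea, so trypsin will meet unfolded protein in solution. The choice follows from how identifications arise.

1. A protein is identified only if its peptides reach the instrument.
2. Peptide yield is roughly protein input × fraction accessible to enzyme × fraction of that digested and recovered.
3. Missed cleavages are counted among recovered peptides, so they cannot reveal a low accessible fraction.
4. A digest can therefore look complete while missing many proteins.

This matters when butanol/acetonitrile leaves protein aggregated on silica beads. There, overnight trypsin at room temperature can cut cleanly yet find a fifth to a quarter fewer proteins than heat-stable rapid trypsin at 60 °C. Poor access to the aggregates is the suspected, unproven cause.

Your protein has already been solubilized, so that concern does not apply. Dilute the urea to 1 M with digestion buffer, add 2 µg of standard trypsin per tube (1:50), and incubate overnight as intended. Then acidify and desalt. You can expect good depth.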